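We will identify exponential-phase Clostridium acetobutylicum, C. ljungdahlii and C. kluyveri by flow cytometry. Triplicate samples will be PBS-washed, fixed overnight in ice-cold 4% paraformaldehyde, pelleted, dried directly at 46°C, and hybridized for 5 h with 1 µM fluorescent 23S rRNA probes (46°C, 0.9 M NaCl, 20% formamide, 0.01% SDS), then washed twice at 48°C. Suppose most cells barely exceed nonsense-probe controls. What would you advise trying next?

It helps to compare supply with demand first. Assuming 100 µL, 1 µM probe provides about 6 × 10^13 molecules. Roughly 10^8 cells with 10^4 ribosomes each offer 10^12 targets, so probe is in ample excess, and growing cells should contain enough rRNA to detect. A free oligonucleotide diffuses across a cell's width in milliseconds, against your five hours. More probe or time is therefore unlikely to help, and weak signal across three species points to a shared barrier.

The likeliest one is the fixed wall. These clostridia have Gram-positive peptidoglycan tens of nanometres thick, with pores of a few nanometres, comparable to the labelled probe. Overnight 4% paraformaldehyde, against the usual one to three hours, extensively crosslinks the envelope and cytoplasmic proteins. That commonly leaves Gram-positive cells poorly accessible, and nothing afterwards opens them up, since 0.01% SDS is very mild.

You might suspect the missing dehydration series, on the idea that rehydrating cells draw probe in. However, your cells are already dried, and one cell volume of 1 µM solution, roughly a femtolitre or two, holds only about a thousand probes. Most labelling must come from continued diffusion. Ethanol helps by permeabilizing the envelope, so restoring dehydration for its osmotic effect would probably not rescue these cells.

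I would next replace paraformaldehyde with ethanol fixation. Resuspend fresh, washed cells in cold PBS, add an equal volume of ice-cold ethanol, and hold at −20°C, leaving hybridization unchanged. Run this beside your current fixation, with EUB338 and the nonsense probe in both. I expect the ethanol-fixed cells to be clearly brighter. If you need paraformaldehyde, shorten it to about an hour and titrate lysozyme, starting near 1 mg/mL for 10 to 30 minutes while watching for lysis. Only if EUB338 is bright and the specific probes stay dim would I adjust formamide or target sites.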